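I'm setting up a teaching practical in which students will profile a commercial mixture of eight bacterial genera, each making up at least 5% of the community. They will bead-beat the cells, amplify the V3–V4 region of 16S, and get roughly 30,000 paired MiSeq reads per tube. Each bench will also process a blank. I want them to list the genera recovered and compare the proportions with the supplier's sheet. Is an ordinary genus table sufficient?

Yes, an ordinary table will serve. Extra caution is called for when someone uses long 16S-ITS-23S amplicons and treats a zero as proof of rarity. Those profiles can omit a plentiful genus altogether, although support for this is limited and experience differs from lab to lab, so their users should verify their own workflow on a known mixture.

Your students will be sequencing short V3–V4 amplicons from bead-beaten cells. That approach recovers mock genera that the long-read workflow misses, and your exercise has no long-amplicon step.

Have them trim primers, filter and denoise the reads, merge pairs, remove chimeras and assign genera. Each count divided by the sample's total gives a proportion to set beside the supplier's expected 16S proportion. Some departure is normal, because extraction and PCR favour certain organisms. The blanks will help them recognise background among any unexpected genera.

Run the practical as designed, and have the students report the recovered genera and their proportions directly from the table.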